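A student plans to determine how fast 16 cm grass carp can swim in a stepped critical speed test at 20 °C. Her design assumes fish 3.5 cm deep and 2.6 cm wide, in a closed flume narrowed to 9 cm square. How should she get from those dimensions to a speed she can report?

The fish would block almost 9% of the section: π × 3.5 × 2.6 / 4 is 7.1 cm², out of 81 cm². Although within the 10% rule, that cuts these carp's critical speed by nearly a quarter compared with 2%, even with the tail clear. Standard correction repairs about a fifth of the cut, leaving her roughly 20% low.

Solving 7.1/A = 0.02 instead gives A = 355 cm². Any smaller candidate, starting under 5%, would need validation against that size. She should use a section 19 cm square with even flow.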